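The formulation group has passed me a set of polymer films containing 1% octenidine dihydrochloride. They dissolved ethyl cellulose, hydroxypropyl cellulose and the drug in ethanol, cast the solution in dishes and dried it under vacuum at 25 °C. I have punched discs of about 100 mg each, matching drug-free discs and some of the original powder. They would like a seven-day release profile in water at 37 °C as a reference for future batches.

Is water a fair medium for these? It can mislead when octenidine has been extruded or printed at around 220 °C, which may leave the drug active but poorly soluble. In that case I would size the test on heated powder and start with 2 wt% Tween 20. These films were dried at 25 °C and never melted, so that cause is absent. The purchased salt's solubility applies, and I'll use water as requested.

1. I'll dissolve a few discs in ethanol and assay them to get the true drug content.
2. I'll make the ordinary sink check, which requires a volume of at least three times the load divided by the solubility. About 1 mg in 20 mL calls for 0.15 mg/mL, which the salt comfortably exceeds in water.
3. I'll weigh replicate discs into capped vessels, add 20 mL of warm water to each and shake them at 100 rpm and 37 °C. Drug-free discs will get identical treatment.
4. After 1, 2, 4, 8, 24, 48, 72, 96 and 168 hours, I'll remove 1 mL and put back 1 mL of warm water.
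5. I'll measure absorbance at 280 nm against aqueous standards of the original powder, diluting where necessary and subtracting the drug-free readings to allow for anything the polymers shed.
6. I'll work out each cumulative fraction from (CₙV + vΣCᵢ)/M. Here Cₙ is the latest concentration, V is 20 mL, v is 1 mL, the sum covers all previous samples, and M is the disc's measured drug content.
7. I'll extract whatever is left of each disc and confirm that released and remaining drug add up to the starting amount.

If release proves slow and the balance closes, I can attribute that to the film. The group will get the mean curve and its spread as their batch reference.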